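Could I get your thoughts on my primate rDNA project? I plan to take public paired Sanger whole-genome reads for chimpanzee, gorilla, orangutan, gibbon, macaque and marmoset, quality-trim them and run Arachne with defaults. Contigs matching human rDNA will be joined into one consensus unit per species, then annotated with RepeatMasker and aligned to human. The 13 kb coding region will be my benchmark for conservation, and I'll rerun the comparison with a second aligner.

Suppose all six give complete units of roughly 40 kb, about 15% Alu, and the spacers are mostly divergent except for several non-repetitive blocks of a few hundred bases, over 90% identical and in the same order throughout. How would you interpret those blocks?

With hundreds of rDNA copies per genome, even modest coverage gives a deep consensus, so I'd first ask whether the way you build it could manufacture conservation. Selecting contigs by their match to human could lose species-specific sequence, but each contig brings its divergent flanks along, and you've recovered complete units with mostly divergent spacers. Missing a piece wouldn't raise the identity of the remaining blocks anyway. Alus could cause false joins, but at about 300 bases they're shorter than a Sanger read, and mate pairs bridge them. Besides, your blocks are non-repetitive, and six separate assemblies would hardly go wrong in the same order.

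Among apes alone, 90% identity would mean little. What counts is that these stretches persist out to marmoset while the surrounding spacer has diverged, with the coding region showing what strong constraint looks like.

Provided the second aligner agrees, I'd interpret the blocks as ancestral spacer elements probably maintained by purifying selection, and as good candidates for roles in transcriptional regulation, replication or noncoding RNA production.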